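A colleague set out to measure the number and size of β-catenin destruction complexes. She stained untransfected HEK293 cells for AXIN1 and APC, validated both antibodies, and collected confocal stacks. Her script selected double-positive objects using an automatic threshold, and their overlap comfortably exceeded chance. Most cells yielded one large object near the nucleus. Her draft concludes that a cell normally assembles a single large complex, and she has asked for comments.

The conclusion needs an E1B-55k co-stain before it can stand. HEK293 cells constantly make this adenoviral protein, which gathers endogenous AXIN1, APC, DVL2 and tankyrase into typically one perinuclear aggregate of 1–4 µm. Leaving the cells untransfected offers no protection. Her controls would pass because both proteins are present, while the bright body could push the threshold above dimmer foci.

Her objects are not yet proven artifacts. Observations differ between labs, and AXIN1 can sit near the nucleus in other cells. I recommend these revisions.

1. For a claim about normal cells, preferably move to a line with intact WNT signaling and no E1B-55k.
2. For the HEK293 work, co-stain E1B-55k and count how many bodies carry it. If antibody hosts clash, use direct conjugates or pair it with AXIN1 on parallel coverslips.
3. Threshold E1B-55k using cells that lack it, segment in 3D, and fill enclosed holes, since it forms a shell around the other proteins. Base the mask margin on resolution and registration error.
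4. Report overlapping AXIN1/APC objects separately as E1B-associated, whatever their size. Exclude them before thresholding faint foci.
5. Run two independent E1B-55k siRNAs beside a control, and immunoblot at about 72 hours. Good depletion should disperse most E1B-dependent round bodies. Mask any residual rods, which can retain tankyrase.
6. Stain γ-tubulin alongside E1B-55k and see whether bodies at the centrosome survive knockdown, since their relationship to E1B-55k is unsettled.
7. Tabulate aggregates, other foci and diffuse signal in at least 100 cells per condition. Confirm the conclusion in an unrelated line, because a mask cannot put sequestered protein back in the cytoplasm.

The revision should call the remaining foci candidates and allow that native complexes may be below confocal resolution. It should also state that the masking rule is unbenchmarked and that nobody knows whether the aggregates degrade β-catenin.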